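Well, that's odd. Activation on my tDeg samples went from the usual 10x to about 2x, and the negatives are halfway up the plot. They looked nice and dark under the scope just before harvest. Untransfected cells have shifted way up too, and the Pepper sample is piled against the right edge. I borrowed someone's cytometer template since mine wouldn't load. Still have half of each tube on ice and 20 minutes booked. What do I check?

The green detector voltage or gain is almost certainly too high in the borrowed template. That lifts even untransfected cells and clips Pepper at the top, compressing your ratio.

Enter your usual voltages, which are normally recorded in an old FCS file. Otherwise, briefly run Pepper and lower the voltage until its brightest cells are on scale, then check that untransfected cells sit near the bottom. Confirm the right channel, log scaling and scatter gates, and clear any inherited compensation.

Flick the tubes and rerecord everything at identical settings, controls and Pepper first, aiming for 10,000 single cells each. If untransfected cells stay high, run water to check for carryover.

The clipped files can't be rescued, so if time runs out, fix the remainder in 2% formaldehyde for 15 minutes, wash and run tomorrow.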